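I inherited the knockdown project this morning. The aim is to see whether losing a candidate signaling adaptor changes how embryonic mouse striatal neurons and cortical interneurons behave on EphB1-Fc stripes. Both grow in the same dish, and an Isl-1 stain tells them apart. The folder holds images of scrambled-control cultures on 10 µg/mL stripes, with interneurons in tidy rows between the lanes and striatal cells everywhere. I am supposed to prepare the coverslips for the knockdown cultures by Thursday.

I can't measure the loss of a striatal response unless my control cells show one. Those tidy rows tell me only that there is enough EphB1 for repulsion. Trapping can take more, so both knockdown and control striatal cells could look indifferent on this coating.

I'll make Thursday's main batch with 50 µg/mL EphB1-Fc and 80 µg/mL fluorescent anti-human IgG, and keep a parallel batch at 10 and 30 µg/mL. Both need their own equimolar Fc stripes with the same amount of antibody.

For each construct, I'll count Isl-1-positive and negative somata separately, correct for lane area, and work out D_on/(D_on + D_off). The dose I want puts scrambled striatal cells above 0.5 and interneurons below it, with Fc stripes staying neutral. That is where a knockdown effect becomes interpretable.

There is little evidence on where the threshold lies, so I need to see this work with our protein lot. I'll also book the live microscope, since cells could collect on a lane through attraction or adhesion as well as arrest.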